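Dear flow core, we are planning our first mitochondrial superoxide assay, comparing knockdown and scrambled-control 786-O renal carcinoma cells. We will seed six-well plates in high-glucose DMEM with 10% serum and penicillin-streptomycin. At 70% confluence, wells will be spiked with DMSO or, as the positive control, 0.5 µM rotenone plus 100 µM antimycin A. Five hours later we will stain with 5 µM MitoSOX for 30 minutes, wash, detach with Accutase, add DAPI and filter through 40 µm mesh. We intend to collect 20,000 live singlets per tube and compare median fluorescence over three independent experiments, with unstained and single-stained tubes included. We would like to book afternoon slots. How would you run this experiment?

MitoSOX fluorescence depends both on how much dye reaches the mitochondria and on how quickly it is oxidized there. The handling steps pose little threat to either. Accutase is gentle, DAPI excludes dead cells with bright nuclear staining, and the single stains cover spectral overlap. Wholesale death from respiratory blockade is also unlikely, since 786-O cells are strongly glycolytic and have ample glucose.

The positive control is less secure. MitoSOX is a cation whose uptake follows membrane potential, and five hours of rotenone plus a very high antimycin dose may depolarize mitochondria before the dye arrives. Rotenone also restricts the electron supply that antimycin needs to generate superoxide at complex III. On the other hand, some potential may persist, and rotenone promotes superoxide formation at complex I, so the pharmacology does not predict the net signal. Does this control work under the culture conditions planned, with glycolytic cells in ordinary growth medium?

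That is a matter of experimental findings, so far sparse, rather than deduction. In such cells, four to six hours of these inhibitors may hardly raise MitoSOX as long as glucose is available. Combined with glucose withdrawal, which does little alone, they raise it strongly despite the concerns about uptake and electron supply. The glucose that keeps the cells alive probably also sustains their antioxidant defences, though this is unconfirmed. A flat control could thus be mistaken for failed staining.

The experiment is worth booking, with the control wells rinsed twice and treated for five hours at the planned doses in glucose-free DMEM containing dialysed serum. The glucose effect is not consistent across laboratories, so the first session should check it by crossing vehicle or inhibitors with the presence or absence of glucose, recording viability and live-cell medians.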